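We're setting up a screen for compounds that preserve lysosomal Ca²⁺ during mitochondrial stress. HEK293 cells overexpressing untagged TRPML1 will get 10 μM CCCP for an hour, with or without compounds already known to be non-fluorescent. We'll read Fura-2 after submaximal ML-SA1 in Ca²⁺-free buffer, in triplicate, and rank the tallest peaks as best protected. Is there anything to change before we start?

Optical interference is the familiar screening hazard, but fluorescent compounds have already been excluded.

Look at the ranking rule, which scores a reserve by discharging it through a route that the stress itself opens up. In any such assay, damage can boost the signal, and preventing the damage can bring it down.

In yours, ROS sensitize TRPML1. A compound that stopped this could preserve the store, lower the peak towards the unstressed level, and land at the bottom of your list. You might throw away exactly what you wanted.

Sustained activation under these conditions gives a bigger ML-SA1 peak alongside a smaller GPN response, even with excess channel. The extra opening probably outweighs a partial loss of Ca²⁺. Rank compounds instead by recovery of the GPN response, a rough, TRPML1-independent measure of content, and run ML-SA1 in separate wells. Use 1 mM EGTA, subtract baselines and normalize both to unstressed vehicle. CCCP alone should put GPN below one and ML-SA1 above one, suggesting tonic channel activity. A compound that prevents this activation should move both ratios back towards one.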